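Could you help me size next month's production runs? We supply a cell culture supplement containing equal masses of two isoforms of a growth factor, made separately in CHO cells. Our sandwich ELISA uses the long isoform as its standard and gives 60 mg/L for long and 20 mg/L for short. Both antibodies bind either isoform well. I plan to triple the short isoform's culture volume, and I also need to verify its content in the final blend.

Hold off on tripling. Antibodies that bind well separately can still give severalfold different sandwich responses, possibly because capture alters the detection site. You may already have enough short isoform.

1. Purify some of each from your production process and quantify it by A280.
2. Run both dilution series on one plate in blank harvest medium. Fit four-parameter logistic curves and check parallelism, remembering that parallel curves can hide a constant bias.
3. Calculate r = short's apparent concentration against long / its known concentration. If r is constant across dilutions, your actual titre is 20 / r mg/L.
4. Give each isoform its own standard, and verify spike recovery at about five levels over several days. Size the runs from those titres.

For the blend, use a short-specific antibody if available. Otherwise capture both, mask long with an unlabelled antibody, wash and add your detector. Screen that whole sequence by biolayer interferometry for a blocker that stays on long, leaves short quickly and competes with the detector. Titrate until long alone reads blank, then confirm short's recovery at several ratios. This requires an antibody that distinguishes them.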